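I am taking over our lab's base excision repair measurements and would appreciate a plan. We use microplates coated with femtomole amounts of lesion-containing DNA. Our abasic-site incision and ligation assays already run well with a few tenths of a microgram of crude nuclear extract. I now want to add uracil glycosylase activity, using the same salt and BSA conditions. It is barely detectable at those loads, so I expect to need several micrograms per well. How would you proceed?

Change the buffer as you raise the load. Your existing assays use so little extract that they can manage without competitor DNA. Beyond roughly half a microgram, apparent glycosylase activity tends to decline, most likely because DNA-binding proteins crowd onto the substrate. That boundary is approximate and has not been widely checked.

From the first plate, have 1 µg/ml herring sperm DNA in every reaction, including a purified enzyme series. At the most extract you intend to use, adjust it to the minimum that gives the best cleavage and leaves that series unaffected.

To see whether this is enough, chase the extract with excess purified glycosylase before adding alkali. Cleavage should equal that produced by the enzyme in fresh wells.

Obtain A, B and C by fitting the series to y = A·exp(−Bx) + C, and calculate activity from retained signal as x = −ln[(y − C)/A]/B, away from the plateau. Settle on a load where halving the extract halves x. Lastly, make sure lesion-free DNA is spared and that uracil glycosylase inhibitor suppresses most activity if UNG predominates.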